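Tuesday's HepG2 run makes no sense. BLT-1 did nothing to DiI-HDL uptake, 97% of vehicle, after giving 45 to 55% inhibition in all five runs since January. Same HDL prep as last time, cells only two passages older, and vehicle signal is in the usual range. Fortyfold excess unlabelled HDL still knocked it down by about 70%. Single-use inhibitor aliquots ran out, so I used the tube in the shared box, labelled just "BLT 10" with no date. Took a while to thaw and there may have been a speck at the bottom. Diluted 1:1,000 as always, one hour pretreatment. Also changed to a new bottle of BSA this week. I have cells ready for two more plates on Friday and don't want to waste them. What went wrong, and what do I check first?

The shared tube is the likeliest culprit, since normal signal and competition suggest your cells and HDL are fine.

- It may have precipitated or degraded, or "BLT 10" may mean 10 µM or another BLT compound. Slow thawing is normal for DMSO. Make fresh 10 mM BLT-1 in dry DMSO and aliquot it, ordering today if necessary.
- Less likely, the new BSA binds more inhibitor. Check that its grade matches, especially whether it's fatty-acid-free.

On Friday, use one plate to compare vehicle, fresh stock and the shared tube in both old (or borrowed) and new BSA, keeping your competition control. Read it first, then run your experiment on the second using whichever combination works. If fresh stock fails in both, try it without BSA, then check SR-BI expression against earlier-passage cells.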